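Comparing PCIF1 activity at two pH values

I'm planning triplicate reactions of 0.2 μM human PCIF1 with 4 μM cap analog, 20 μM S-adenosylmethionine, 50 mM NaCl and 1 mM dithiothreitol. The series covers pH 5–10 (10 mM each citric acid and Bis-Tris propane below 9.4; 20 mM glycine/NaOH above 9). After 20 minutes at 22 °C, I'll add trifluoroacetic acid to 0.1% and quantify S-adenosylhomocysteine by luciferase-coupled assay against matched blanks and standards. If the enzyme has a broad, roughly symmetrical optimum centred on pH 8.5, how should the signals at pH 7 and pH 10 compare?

The two signals should be about equal, and both lower than at pH 8.5. Each lies 1.5 units from the centre of a roughly symmetrical curve, and because the optimum is broad, both should retain appreciable activity.

The pH 10 reaction does use a different buffer, which would matter if one of the components appreciably stimulated or inhibited PCIF1. That is unlikely here: the buffers total only 20 mM, both reactions share 50 mM NaCl, and the enzyme needs no catalytic metal for citrate to chelate. Matched blanks and standards account for buffer effects on the luciferase readout. Expect similar amounts of S-adenosylhomocysteine at the two pH values.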